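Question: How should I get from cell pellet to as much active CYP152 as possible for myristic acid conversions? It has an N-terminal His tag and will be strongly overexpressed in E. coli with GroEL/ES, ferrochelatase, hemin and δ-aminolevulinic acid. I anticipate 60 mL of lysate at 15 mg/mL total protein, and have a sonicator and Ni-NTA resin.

Best answer: Your column selects for a tag, whereas activity requires a bound cofactor. Highly expressed enzymes often leave the cell incompletely loaded, and the resin collects them regardless. With CYP152s, around half may lack heme even after growth like yours. The reason isn't known, but rushing to the column forfeits activity, because much of that apoprotein will accept heme in the lysate.

Lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and spin. Add polyethylenimine to 0.1%, spin again and measure protein. Add 0.02 mg hemin per mg total protein, which is 18 mg on your estimate, and incubate for 16 hours, ideally chilled. Centrifuge, load the resin, wash with 50 mM imidazole, elute with 250 mM and desalt. That single incubation should give about 75% occupancy and half again as much holoenzyme.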